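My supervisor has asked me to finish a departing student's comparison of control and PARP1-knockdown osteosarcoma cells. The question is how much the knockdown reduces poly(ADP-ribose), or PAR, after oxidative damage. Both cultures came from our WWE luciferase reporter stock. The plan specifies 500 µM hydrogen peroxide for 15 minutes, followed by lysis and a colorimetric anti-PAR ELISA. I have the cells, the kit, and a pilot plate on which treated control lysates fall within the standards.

The usual move is to give several hundred micromolar peroxide, and its flaw appears when PAR is read through WWE split luciferase. Above roughly 50 µM, the light can fall despite abundant polymer. For that readout I would titrate downward and bring in the nonbinding R163A control.

But I'm measuring antibody binding by absorbance. Whatever peroxide does to the luciferase in these cells, no part of my signal depends on its activity. I can keep 500 µM and follow the plan.

First, I'll seed both cultures at equal density, since cell number affects how quickly peroxide disappears. Each gets vehicle, peroxide, and peroxide after PARP inhibitor pretreatment. I'll save a spare dish of each to confirm the knockdown.

Next, I'll make fresh peroxide and stagger the additions so that every dish gets exactly 15 minutes. PAR turns over quickly, which makes consistent harvesting my main concern. I'll chill, wash and lyse promptly according to the kit instructions, blocking both PARP and the degrading enzyme PARG during extraction.

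Then I'll measure protein and load equal amounts in duplicate, beside blanks and PAR standards. After the antibody incubations, washes and color development, I'll subtract the blank and convert absorbance to PAR using the standard curve. Anything above the top standard gets diluted and rerun. Anything too low gets reported as below the quantification limit, since an ELISA can miss small amounts.

Finally, I'll express PAR per milligram of protein and subtract each culture's vehicle value from its peroxide value. The percentage reduction is 100 × (1 − knockdown increase / control increase). I'll repeat on separate days to estimate the uncertainty and check that the inhibitor blocks the rise. With those checks satisfied, I can read a smaller increase as less PAR accumulation.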